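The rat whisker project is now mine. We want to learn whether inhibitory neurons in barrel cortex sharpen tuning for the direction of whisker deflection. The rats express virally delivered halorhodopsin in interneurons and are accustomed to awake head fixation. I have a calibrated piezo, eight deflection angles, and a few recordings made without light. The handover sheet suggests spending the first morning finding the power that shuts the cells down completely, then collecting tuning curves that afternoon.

That morning could cost me the afternoon. In mouse auditory cortex, heavy interneuron suppression can leave the network unresponsive to stimuli and irreversibly bursty. If barrel cortex behaves similarly, my curves could match with and without light simply because both came from disrupted tissue.

I don't know that it will. The observation is unquantified, and bright illumination has different outcomes in different labs. Nor can I borrow a power setting, since the same brightness may silence my cells more or less strongly.

So I will begin each rat with spontaneous activity and reference deflections, before any light. With the piezo still, I'll step brief pulses up from very faint and settle on the first that clearly increases firing. I'll calculate 100 × (on − off)/off, treating 25–100% as provisional for rats. Then I'll interleave conditions and subtract their separate baselines.

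After calibration and again at the end, I'll check unlit firing rates, bursts, and whisker responses against my starting records. If they have changed persistently, I'll leave any null open and try more gently in another rat.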